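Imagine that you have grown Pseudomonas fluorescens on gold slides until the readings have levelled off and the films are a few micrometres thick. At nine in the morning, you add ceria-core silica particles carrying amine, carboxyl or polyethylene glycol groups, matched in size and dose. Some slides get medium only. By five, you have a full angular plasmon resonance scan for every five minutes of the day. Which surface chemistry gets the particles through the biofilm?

Most of you will look for the dip that moved furthest to the right. But they may all have moved left. The plasmon sees just the bottom 300 to 400 nanometres, and if that region loosens, the angle can fall for around eight hours, with or without penetration. That is your whole working day.

So watch the height of the dip's lowest point. Particles reaching the base scatter light, and that point rises. Fit it in each scan, keeping the original intensity scale. Subtract its nine o'clock value, then subtract the change on the medium-only slides. Rank the chemistries by the speed and size of any lasting rise that exceeds replicate differences.

Now plot that reflectivity change vertically against the angle change. Upward movement suggests penetration, even when the trace heads left. A horizontal trace suggests weak interaction.

Could you follow the waveguide feature instead? At this thickness, it may disappear halfway through.

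The evidence here is still limited, and restructuring can also make dips shallower, so confirm your winner with confocal depth images.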